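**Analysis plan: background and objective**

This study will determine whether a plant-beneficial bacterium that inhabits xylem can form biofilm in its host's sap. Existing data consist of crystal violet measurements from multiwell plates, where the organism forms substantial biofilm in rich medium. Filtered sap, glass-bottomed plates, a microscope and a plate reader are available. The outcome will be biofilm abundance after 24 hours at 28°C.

**Rationale.** Changing only the liquid could produce a false negative, because attachment in sap may require a surface resembling the vessel wall. Surface will therefore be examined before inoculum or duration.

**Design.** Both media will be crossed with carboxymethyl cellulose–dopamine at 0, 5, 10 and 20 mg/mL. Solutions will receive 20 µL of 1 M NaOH per mL and remain on glass overnight at 37°C before rinsing. Calcofluor White will verify deposition in spare wells. Every combination will have a cell-free blank.

**Primary comparison.** Coverage will equal stained area divided by imaged area, averaged over at least ten fields per independent culture. We will select the concentration that best separates cultures from blanks, then compare it with bare glass in sap using fresh cultures.

**Interpretation.** Greater blank-corrected coverage with similar growth will indicate that the surface limited biofilm. Poor growth with uniformly low coverage will suggest starvation. Low coverage on bare glass alone will not count as inability to form biofilm.

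**Limits.** The coating rests on sparse evidence, and any benefit could arise from dopamine or wettability as well as cellulose.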